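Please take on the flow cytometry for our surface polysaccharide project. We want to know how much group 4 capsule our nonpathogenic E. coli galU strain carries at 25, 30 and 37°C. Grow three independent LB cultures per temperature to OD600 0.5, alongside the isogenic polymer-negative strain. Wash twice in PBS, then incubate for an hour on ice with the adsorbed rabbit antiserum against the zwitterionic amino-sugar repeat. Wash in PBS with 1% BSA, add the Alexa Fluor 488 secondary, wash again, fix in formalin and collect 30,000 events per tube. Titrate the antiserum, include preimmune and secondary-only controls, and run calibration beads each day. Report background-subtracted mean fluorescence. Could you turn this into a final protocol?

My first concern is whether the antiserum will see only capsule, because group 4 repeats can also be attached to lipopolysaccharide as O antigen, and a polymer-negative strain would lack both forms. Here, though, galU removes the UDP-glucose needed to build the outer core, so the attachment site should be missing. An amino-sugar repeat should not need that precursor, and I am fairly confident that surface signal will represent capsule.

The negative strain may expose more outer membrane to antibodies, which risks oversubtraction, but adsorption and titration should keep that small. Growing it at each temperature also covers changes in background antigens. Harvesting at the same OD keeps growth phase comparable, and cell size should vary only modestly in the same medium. The missing attachment site has another consequence, though. Will the thing I am measuring survive the steps before fixation? Polymer that is not ligated to LPS may be loosely held, and identical washes need not remove equal fractions from cells grown at different temperatures. Weak or scattered staining could then reflect handling, and formalin at the end could not restore what was lost.

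A zwitterionic amino-sugar repeat probably has free amino groups that formaldehyde could crosslink to the surface. That reaction might also harm antibody binding, so I will first compare live and prefixed halves of several cultures, including the polymer-negative strain.

Provided prefixing gives a stronger, steadier specific signal, I will use it throughout. I will harvest three cultures per strain and temperature at OD600 0.5, pellet once gently, and resuspend directly in dilute formalin in PBS before any wash. Washing, titrated antiserum, secondary and final fixation will follow, with the listed controls and daily beads. I will collect 30,000 events and report background-subtracted means.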